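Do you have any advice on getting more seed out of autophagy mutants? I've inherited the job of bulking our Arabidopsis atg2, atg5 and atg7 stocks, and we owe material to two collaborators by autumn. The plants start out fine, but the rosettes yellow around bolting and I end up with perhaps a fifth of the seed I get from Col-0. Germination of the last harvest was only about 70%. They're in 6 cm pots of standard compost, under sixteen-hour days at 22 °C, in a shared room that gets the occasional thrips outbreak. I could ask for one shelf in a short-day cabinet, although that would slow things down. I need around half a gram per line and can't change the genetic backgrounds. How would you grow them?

Take the short-day shelf, feed the plants and grow more of them. These mutants senesce early and remobilise nitrogen poorly, so the aim is a larger, well-fed rosette before flowering. Long nights can also starve them of carbon, so keep a long-day batch as insurance.

1. Sow now, aiming for 40 to 50 plants per line across both batches, with extras of atg2, usually the most severe. At a cautious 15 mg each, 40 plants give 0.6 g, but adjust for your last yield.
2. Sterilise the seed, stratify for three days at 4 °C, and germinate on half-strength MS with 1% sucrose. Transplant at 10 to 14 days, singly into 7 to 9 cm pots.
3. Give the cabinet batch ten-hour days if possible, at 20 to 22 °C and 120 to 150 µmol/m²/s. Move them to long days after four to five weeks, or sooner if they yellow. Allow about four months to dry seed.
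4. Apply half-strength balanced fertiliser weekly from two weeks after transplanting through seed filling. Water from below, avoiding both drought and waterlogging.
5. Put out blue sticky traps and introduce Neoseiulus cucumeris mites before flowering, since thrips damage reduces seed set.
6. Stake and sleeve the plants, keep lines apart, and continue watering until most siliques turn yellow, however bad the rosettes look. Collect only brown siliques, in several rounds, because immature seed lowers germination.
7. Dry for two weeks and store with silica gel. Test 100 stratified seeds after a month of after-ripening.

If you have less than four months, grow everything in long days and rely on feeding and numbers. Genotype the parents, especially unusually healthy ones, because one stray Col-0 can contribute a lot of seed. Your 70% germination is workable, so you could also send each collaborator a few hundred seeds now to get started.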